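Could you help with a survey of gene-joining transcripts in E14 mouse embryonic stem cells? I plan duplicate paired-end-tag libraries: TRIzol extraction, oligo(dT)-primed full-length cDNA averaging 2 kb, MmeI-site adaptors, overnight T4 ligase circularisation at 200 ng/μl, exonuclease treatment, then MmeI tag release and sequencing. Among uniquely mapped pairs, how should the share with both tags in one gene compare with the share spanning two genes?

We would expect one-gene pairs to dominate, since real gene-joining transcripts are rare. But suppose we get two matching libraries full of cleanly mapped fusions that prove false. Where could that happen? Template switching during reverse transcription usually contributes only a small minority, so let's look at ligation, which decides which tags become partners.

Each cDNA end can find its own other end or another molecule. At 200 ng/μl, 2 kb DNA is about 150 nM, or 300 nM in ends. The effective concentration of one end near its own partner is roughly 50–100 nM at this length. Joining to another molecule is therefore at least as likely as self-closure, and longer cDNAs fare worse. To keep chimeras rare, we would need to be far below that concentration.

Does exonuclease rescue us? It removes linear concatemers, but multimers that close into circles survive. Every junction between different cDNAs then releases a normal-sized tag pair, with both tags mapping uniquely. Duplicate libraries will reproduce the overall share, and even some particular pairings between abundant transcripts.

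As planned, we should expect two-gene pairs to rival or outnumber one-gene pairs, at roughly half or more of the total, and nearly all will be ligation artefacts. We should circularise in a much larger volume, at about 1 ng/μl or less, and mix in cDNA from another species beforehand to measure the remaining chimera rate. One-gene pairs should then dominate heavily. Any recurrent two-gene candidates still need RT-PCR and junction sequencing from fresh RNA.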